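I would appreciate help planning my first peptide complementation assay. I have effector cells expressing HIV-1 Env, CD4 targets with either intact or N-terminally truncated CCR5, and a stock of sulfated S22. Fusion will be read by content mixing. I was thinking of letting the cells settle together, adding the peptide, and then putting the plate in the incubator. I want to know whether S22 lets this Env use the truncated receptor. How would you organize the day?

Move the peptide to the very beginning, and give it a long cool period with the cells. This is known to matter for at least one Env: S22 throughout a 27°C hold produces several times the fusion of direct 37°C coculture. Adding it just 30 minutes before warming performs much like having no hold, even though the cells have had the same time to pair.

In the morning, set incubators to 27°C and 37°C and lay out two plates. Each needs truncated-receptor wells with and without S22, plus intact-CCR5 wells as a reference.

Combine effectors and targets, adding S22 to a final 200 μM in the peptide wells as you do so. Keep the first plate at 27°C for 2 h, then transfer it to 37°C for 2 h without washing. Put the second straight at 37°C for 2 h. Read each when it finishes.

Use 27°C even if your lab usually holds intact-CCR5 cells at 18°C. It is a working choice, supported by signs of receptor engagement with an Env adapted to the truncated receptor, and further tuning might improve the schedule.

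Should you later want to treat warming as the start of fusion, you will have to verify that the hold arrests it. Add the inhibitor C52L at 2 μM to spare peptide wells immediately before the transfer. Those wells must show no fusion.

For the analysis, subtract each plate's no-peptide signal from its peptide signal. The second plate is there because the benefit varies. The adapted Env, which can manage without S22, gains only modestly from it on any of these schedules, and getting close to intact CCR5 may take plenty of truncated receptor.

If the first plate is clearly ahead after subtraction, make its schedule your routine, always adding S22 at mixing. If it is not, save the two hours and work directly at 37°C.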